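Anyone studying rehydration would assume that less urine, for the same intake, means more water kept. However, a rich milk drink can increase stool water enough to cancel its apparent advantage. Nobody measured that exit, so it was scored as retention.

Or consider measuring a small tumor inside a mouse's cheek. The calipers take in normal muscle, so a nearly tumor-free animal can qualify for treatment. In each case, something uncounted hides inside the number, and can be most of it.

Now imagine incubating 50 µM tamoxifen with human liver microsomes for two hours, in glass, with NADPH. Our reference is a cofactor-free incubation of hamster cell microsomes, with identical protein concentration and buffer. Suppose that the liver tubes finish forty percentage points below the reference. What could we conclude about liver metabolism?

We are naming a difference after one process, and any other loss that our reference misses will inflate it. Non-metabolic disappearance is our stool water: it varies between the things compared. And like the cheek muscle, it could fill the whole reading.

For reasons nobody has established, preparations can differ this much without NADPH, even in glass at matched protein. So we cannot say "roughly forty percent", even provisionally. Report the parent recovered, and state that the fraction metabolised is undetermined. Then run liver microsomes with and without NADPH side by side, and divide the difference in remaining drug by the starting amount.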